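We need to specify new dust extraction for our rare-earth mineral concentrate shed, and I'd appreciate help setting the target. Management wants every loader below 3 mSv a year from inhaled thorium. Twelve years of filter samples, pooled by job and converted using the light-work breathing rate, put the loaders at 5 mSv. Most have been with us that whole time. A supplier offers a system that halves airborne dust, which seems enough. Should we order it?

Establish the starting dose before ordering. Halving works only if it is below 6 mSv, and pooled air results can be severalfold low. Heavy work alone, at 1.7 rather than 1.2 m³/h, would turn your 5 into about 7.

1. Recalculate the air estimate. Validate the sampler for your measured particle size, correct alpha self-absorption, check workload, and sample loaders individually.
2. Check long-serving loaders through their retained thorium. Confirm that the predicted signal clears detection limits and dietary background, then obtain repeated 24-hour urines for ICP-MS.
3. Subtract unexposed controls' excretion. Divide by current ICRP predictions for 1 Bq/day of Type S dust over each loader's service to obtain Bq/day. Add lung counts if feasible, because dissolution rate strongly affects urine estimates.
4. Compare with air estimates for those same years, since bioassay includes any dustier past. Investigate persistent gaps and reassess each loader's present dose, without importing another site's ratio.
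5. Size the extraction for the highest reassessed dose. The required fractional reduction is 1 − 3/dose, with dose in mSv a year, plus a margin for uncertainty.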